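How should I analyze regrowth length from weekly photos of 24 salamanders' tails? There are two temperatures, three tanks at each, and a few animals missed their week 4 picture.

Use a mixed model of length over time, and keep the animals that missed week 4 without filling in their values.

1. Measure from the amputation plane to the tip, calibrating each photo and staying blind to temperature.
2. Plot each animal's trajectory. If growth is roughly straight, treat week as numeric. If there is a lag or plateau, use a natural spline with two or three degrees of freedom.
3. In R with lmerTest, start with `length ~ temperature * week + initial_size + (week | tank) + (week | animal)`, using unique IDs and starting snout-vent length for size. The interaction tests whether growth rates differ.
4. Use Kenward-Roger degrees of freedom, because temperature is replicated across only six tanks. If the fit is singular, drop the random-effect correlations first.
5. Report the rate difference in mm per week with its 95% confidence interval, and show the tank means.

The gaps are fine if the photos were simply missed. If those animals were sick or died, report that and check whether excluding them changes the result.

As a cross-check, or a fallback if the model won't fit, calculate each animal's slope, average within tanks and compare three against three with a t-test. Expect a wide interval, so a nonsignificant result won't show that temperature has no effect.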